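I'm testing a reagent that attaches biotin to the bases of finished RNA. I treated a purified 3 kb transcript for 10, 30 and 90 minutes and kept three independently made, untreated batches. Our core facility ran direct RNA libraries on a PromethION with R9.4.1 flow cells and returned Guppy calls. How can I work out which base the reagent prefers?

With this pore and caller, uridine is the shakiest call, and it can gain the most mismatches overall even when cytidine carries the label. A PromethION shares that weakness, so totals by base cannot settle your question.

At each time point, score adequately covered positions as mismatches / (matches + mismatches), less the untreated mean at that position. Look for a base enriched among the highest-scoring 5% against the lowest 5% and the transcript's composition. Support comes from labels incorporated during transcription, so verify the analysis using a reagent of known specificity.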